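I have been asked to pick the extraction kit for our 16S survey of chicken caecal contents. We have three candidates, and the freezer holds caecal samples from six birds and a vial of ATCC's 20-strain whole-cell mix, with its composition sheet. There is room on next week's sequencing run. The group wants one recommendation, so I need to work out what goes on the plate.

My first instinct is to keep whichever kit best matches the sheet. But a mock can miss its label for reasons peculiar to that product. This one can give about five times its nominal *Bacillus* share with otherwise sound kits, so I might reward a kit for cancelling an oddity my birds don't share.

I'll order another supplier's whole-cell mock, extract both in duplicate with every kit, and divide observed genus shares by copy-number-adjusted expectations. If all kits badly skew one mock alike but recover the other, I'll report both and rank on the recovered one.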